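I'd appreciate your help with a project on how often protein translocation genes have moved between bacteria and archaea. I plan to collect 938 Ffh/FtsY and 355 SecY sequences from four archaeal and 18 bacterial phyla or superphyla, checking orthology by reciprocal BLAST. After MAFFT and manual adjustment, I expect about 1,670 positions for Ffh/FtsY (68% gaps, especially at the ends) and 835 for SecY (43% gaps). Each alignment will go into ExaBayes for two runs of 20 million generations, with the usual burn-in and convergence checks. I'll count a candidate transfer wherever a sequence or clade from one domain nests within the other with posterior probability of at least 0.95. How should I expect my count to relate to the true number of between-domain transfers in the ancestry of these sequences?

ExaBayes treats gaps as missing data, so sparsely occupied columns contribute little to deep relationships. Your figures imply roughly 530 residues per Ffh/FtsY sequence and 480 per SecY, and most of the signal will come from the conserved GTPase and transmembrane cores. Misaligned ends could shuffle weak branches, but to create a false transfer they would have to outweigh the many core positions separating bacterial from archaeal versions. That is unlikely, so trimming should barely change your count.

Expect the count to be a conservative estimate, at or below the true number. A transfer into a lineage from well within the other domain should stand out clearly, provided you read Ffh and FtsY as separate subtrees and count each nested clade once. You will miss transfers near the base of a domain, which produce no nesting, along with those supported below 0.95 and successive transfers that look like one. Because these proteins work with several coadapted partners, expect few candidates, possibly none, with recent events recovered much better than ancient ones.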